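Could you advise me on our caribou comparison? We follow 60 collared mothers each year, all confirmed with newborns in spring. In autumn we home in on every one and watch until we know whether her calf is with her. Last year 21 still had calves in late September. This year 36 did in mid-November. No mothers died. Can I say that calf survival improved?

Autumn calf:cow ratios depend on which cows get found. When crews search for visible groups, ratios can rise with date, possibly because mothers join late, and comparisons need a date adjustment. You locate every mother by her collar, so that bias is absent.

Go ahead and compare 35% with 60% using an ordinary two-proportion test, and report the difference with its confidence interval and both dates. Your counts support improved survival. The later check makes the gain conservative, because those calves were at risk for longer.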